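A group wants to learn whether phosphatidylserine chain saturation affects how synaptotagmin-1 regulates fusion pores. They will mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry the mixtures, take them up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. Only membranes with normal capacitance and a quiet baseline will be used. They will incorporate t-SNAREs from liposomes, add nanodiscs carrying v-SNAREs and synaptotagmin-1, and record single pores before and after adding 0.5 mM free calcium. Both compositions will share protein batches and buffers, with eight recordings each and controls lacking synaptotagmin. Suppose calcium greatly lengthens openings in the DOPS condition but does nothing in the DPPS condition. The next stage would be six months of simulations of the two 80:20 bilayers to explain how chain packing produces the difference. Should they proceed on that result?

Shared proteins and buffers make a bad preparation an unlikely explanation, and the controls without synaptotagmin should reveal calcium acting directly on the pores. Eight recordings per condition could establish a large difference, provided each membrane counts once. I can accept the electrical result. The simulations, however, require something further, namely that both membranes actually contain 20% phosphatidylserine.

That ratio is known only in the chloroform. A painted bilayer thins from a decane solution and remains connected to a thick rim of it, and each lipid distributes among solvent, rim and film according to its own properties. DOPS is fluid at room temperature and works readily in such mixtures. DPPS has saturated chains, a charged headgroup and a hydrated melting transition above 50°C. I would expect it to disperse poorly in decane at this temperature, and the recipe asks for 6 mM. DOPC may carry some along, but much could remain on the glass or in aggregates that never enter the film. Residual decane in both bilayers worries me less than this unequal delivery.

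Would the quality checks notice? A nearly pure DOPC membrane has normal capacitance and a quiet baseline, so it would pass. Selecting good membranes might even favour those with little DPPS. Synaptotagmin needs anionic lipid for effective calcium-dependent membrane binding, so a film short of phosphatidylserine could give exactly the missing response. The liposomes might contribute some, but in an uncontrolled amount. Chain packing could still be responsible, yet this result cannot distinguish it from simple absence of the lipid, and six months could go into explaining a membrane that never existed.

I would not start the simulations yet. I would first measure the surface charge of bilayers painted the same way, using nonactin-mediated potassium conductance without calcium, calibrated against pure DOPC and several DOPS fractions. Comparable charge at the two nominal 80:20 compositions would justify proceeding, while a DPPS value near pure DOPC would mean remaking the membranes. I think depletion is more likely than not, though I cannot predict its extent.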